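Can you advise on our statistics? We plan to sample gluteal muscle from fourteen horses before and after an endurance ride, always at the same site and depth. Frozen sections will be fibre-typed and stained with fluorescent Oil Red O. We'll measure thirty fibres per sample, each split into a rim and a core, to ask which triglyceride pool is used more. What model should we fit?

Most people would worry that fibre composition varies with depth in this muscle, but your fixed sampling depth takes care of that.

I'd look instead at the fact that your key factor, position, may also affect how well you measure. Whenever detection differs between the levels of a factor, a model credits that difference to the factor itself. No random effect can separate the two if every specimen is affected alike.

Your rim adjoins membranes that Oil Red O may stain, and your core holds droplets that its background may mask. The analysis could return a convincing interaction favouring the rim even if the horses use both pools equally.

In human fibres, Oil Red O pushes the apparent distribution outward and can register only peripheral depletion, where BODIPY 493/503 registers much the same loss in both regions. I can only suspect this in horses, so check it before committing to the dataset. Stain serial sections with BODIPY for 20 minutes in darkness, with each horse's samples sharing a slide, and image within about a day. Then fit percentage stained area against region, time and their interaction, separately by fibre type, with fibres nested within biopsies and horses. Run this for both dyes. If a rim preference appears only with Oil Red O, do not report it as physiology. Base the regional analysis on BODIPY, and use electron microscopy if you need to resolve the disagreement.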